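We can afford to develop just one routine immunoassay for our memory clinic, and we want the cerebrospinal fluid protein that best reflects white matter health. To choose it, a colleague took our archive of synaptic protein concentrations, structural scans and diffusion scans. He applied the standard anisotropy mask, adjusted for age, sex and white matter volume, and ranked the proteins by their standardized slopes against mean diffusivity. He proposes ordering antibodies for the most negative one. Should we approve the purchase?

Each concentration in that archive is an amount of protein per volume of fluid, and each diffusivity value blends whatever lies inside a voxel. Ventricular enlargement may affect both. It can spread protein through more fluid, and it can bring that fluid, with roughly quadruple the diffusivity of white matter, into the measured voxels. The resulting negative slope can outlast an anisotropy mask and adjustment for white matter volume. His winner could therefore be the protein that best tracks ventricle size.

Hold the order until he has redone the ranking.

1. He should extract total ventricular and intracranial volumes, regress the first on the second, and standardize the residual to obtain V.
2. He should examine how V relates to each candidate and to mean diffusivity (MD) in each region.
3. For every candidate and region, he should fit MD ~ protein + age + sex + other covariates, both without and with V, on identical patients. The purchase depends chiefly on this comparison, because proteins may shrink by different amounts and change places.
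4. He should tabulate both coefficients with confidence intervals, alongside attenuation, calculated as 1 − (slope with V / slope without V). A candidate should not be dropped simply because a wider interval now includes zero.
5. He should see whether the order holds after removing cognitively impaired patients.

A protein that keeps a sizable slope has the better claim to tell us something beyond ventricular size. One that loses most of its slope has an association we cannot distinguish from enlargement. It may still be biologically meaningful, as ventricles also expand when tissue is lost.

Evidence on this problem is sparse, and no protein is known to be generally exempt. If the choice is close, he should try eroded masks and reference-protein normalization before we commit the money.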